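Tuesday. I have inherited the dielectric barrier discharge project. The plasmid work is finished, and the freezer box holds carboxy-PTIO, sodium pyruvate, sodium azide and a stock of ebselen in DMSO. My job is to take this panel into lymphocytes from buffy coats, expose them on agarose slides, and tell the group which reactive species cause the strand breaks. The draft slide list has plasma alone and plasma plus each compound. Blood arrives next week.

A compound that shields plasmid can itself damage DNA in a cell, where there are membranes, nucleases and metabolism to disturb. Carboxy-PTIO can take lymphocytes to something like 60% visual damage, and the score then stays put under plasma. With this slide list, I would read that as nitric oxide being unimportant. I can't assume it will happen, since the evidence is thin and the compound seems benign or protective in some other cells and assays. I need to see for myself.

So the first day is spent with the discharge off. Every scavenger and solvent goes on embedded cells at the intended concentration, time and temperature, beside buffer and a peroxide positive control. Everything else depends on these slides. Ebselen is out if it needs concentrated DMSO, which injures cells and can dissolve the gel.

Anything above buffer by more than replicate scatter gets a lower dose or shorter incubation, then goes back on plasmid to prove it still works. If I can't make it both harmless and effective, I'll replace it.

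Next I'll run the survivors and their vehicles at zero and several exposure times, below the scoring ceiling, in at least three independent experiments. I want short exposures included because pyruvate and azide lose effect during longer ones.

I'll graph raw scores before calculating anything. High and flat means reagent damage. A normal start with a gentler slope means protection. Overlap with vehicle from zero onward means no protection, and only that justifies looking into uptake, depletion or an uninvolved target.

Where baselines are low and alike, protection is 1 − (S − S₀)/(V − V₀), with S and V the exposed scavenger and vehicle scores and S₀ and V₀ their unexposed partners. I mustn't feed it a toxic compound, because a flat curve returns complete protection.

Finally, these reagents have several targets, so each attribution needs an unrelated scavenger or a direct measurement. Wherever the unexposed control is high or missing, I'll write "undetermined in cells", name reagent damage as an observed or possible confounder, and confine the plasmid conclusion to naked DNA.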